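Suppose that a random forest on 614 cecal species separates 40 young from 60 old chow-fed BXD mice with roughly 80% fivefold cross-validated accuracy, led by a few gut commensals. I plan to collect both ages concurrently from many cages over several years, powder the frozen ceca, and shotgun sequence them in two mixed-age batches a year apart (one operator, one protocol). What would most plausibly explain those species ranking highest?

Most plausibly, those commensals really do differ in relative abundance between young and old mice. Aging changes gut motility, mucus and mucosal immunity, all of which affect which bacteria thrive. Roughly 80% accuracy, against 60% for calling every mouse old, fits a moderate age signal with overlap between the groups.

With collection running over several years, it is natural to wonder whether cage or facility contamination could have put those species on top. For that to happen, it would have to track age. You are collecting both ages concurrently, so an organism that appears in the facility one year can reach both groups. Cagemates do share microbes, but across many cages, one cage's peculiarities affect too few mice to drive the ranking. Both sequencing batches also contain both ages, so a shift between runs would mainly add noise and make classification harder. Finally, cecal material is so rich in bacteria that trace DNA from handling or reagents contributes very little, and your leading species are ordinary gut residents.

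I would therefore report them as age-associated species in chow-fed BXD mice. The forest favors species whose abundances best split the two groups, so plot each by age to see whether it rises or falls. Their exact order may vary between folds, because correlated species share importance, and a high rank marks an association with age without implying that the species causes aging.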